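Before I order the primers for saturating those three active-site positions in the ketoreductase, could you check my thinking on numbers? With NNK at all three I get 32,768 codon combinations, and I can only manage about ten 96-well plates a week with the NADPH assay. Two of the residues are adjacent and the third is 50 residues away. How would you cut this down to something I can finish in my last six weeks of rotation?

Your number is right, and 95% coverage would take about 98,000 clones against your capacity of roughly 5,000. I would saturate the adjacent pair together, since they are likeliest to interact, then saturate the third position in the best three to five hits.

Use the 22-codon trick, a primer mix covering all twenty amino acids without stops. The pair needs nine mutagenic primers and gives 484 combinations, requiring about 1,450 clones, or 17 plates with controls. The third site takes one plate per background, including wild type. That is under three weeks of screening, leaving three for cloning and retests.

If time slips, NDT at the pair needs only five plates but samples just twelve amino acids. Order both stages' primers now, and sequence each pooled library to check diversity before screening.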